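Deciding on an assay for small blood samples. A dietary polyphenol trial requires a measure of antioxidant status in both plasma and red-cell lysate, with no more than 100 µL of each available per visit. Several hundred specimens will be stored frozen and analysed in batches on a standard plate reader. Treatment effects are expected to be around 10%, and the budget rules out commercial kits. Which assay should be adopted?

I'd adopt microplate CUPRAC on deproteinised samples. It is cheap and detects glutathione, the main small antioxidant in red cells. FRAP largely misses glutathione alone yet can overread its mixtures with phenolics, whereas in CUPRAC their signals simply add.

- Precipitate 50 µL with cold perchloric acid to remove haemoglobin and other proteins, ideally at collection. Store supernatants at −80 °C and neutralise before assay.
- Mix 50 µL each of diluted extract, 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate. Read triplicates at 450 nm after 30 minutes against Trolox.
- Keep each participant's visits on one plate with a pooled control, and pilot for a CV below 5%.
- Normalise red-cell results to the original lysate's haemoglobin.

Measure plasma urate too, since changes in it could mimic or mask a 10% effect.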